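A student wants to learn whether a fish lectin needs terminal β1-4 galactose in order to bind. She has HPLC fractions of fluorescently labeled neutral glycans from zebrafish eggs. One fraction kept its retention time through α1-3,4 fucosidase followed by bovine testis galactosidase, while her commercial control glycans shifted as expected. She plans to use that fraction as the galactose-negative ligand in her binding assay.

Digestion profiles arise when an enzyme removes a sugar and changes a glycan's retention. A stationary peak therefore means either that the sugar is missing or that the enzyme cannot remove it.

**1. Is her fraction a sound negative ligand?**

It is not yet sound. Zebrafish Lewis x antennae can bear an additional β1-4 galactose on their galactose. This cap withstands the bovine enzyme and shields the fucose from fucosidase. Ordinary controls never test that situation.

**2. How could this distort her conclusion?**

If the lectin bound capped glycans, she would wrongly decide that it binds without terminal β1-4 galactose.

**3. What should she do before the assay?**

She should obtain LC-MS compositions and flag hexoses beyond three mannoses plus one galactose per antenna. She should then seek a Hex2HexNAc1dHex1 fragment by MS/MS and establish linkage with a β1-4-specific enzyme proven on Galβ1-4Gal, authentic standards, or methylation analysis and NMR. The fraction qualifies as negative only when the residue is excluded for every peak. Until then, it is "resistant, unresolved."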